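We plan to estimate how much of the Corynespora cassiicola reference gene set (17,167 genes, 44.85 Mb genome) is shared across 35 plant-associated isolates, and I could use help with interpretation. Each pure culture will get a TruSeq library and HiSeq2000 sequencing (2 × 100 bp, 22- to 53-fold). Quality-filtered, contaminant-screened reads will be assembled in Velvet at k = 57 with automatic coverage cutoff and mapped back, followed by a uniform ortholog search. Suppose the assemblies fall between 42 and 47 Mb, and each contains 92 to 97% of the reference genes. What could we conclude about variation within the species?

Velvet builds contigs from overlapping k-mers, so what counts is k-mer coverage. A 100 bp read supplies 44 k-mers of length 57, which turns your 22- to 53-fold depth into roughly 10- to 23-fold k-mer coverage, or a little less after errors and trimming. At that level, single-copy sequence generally assembles, and most of the trouble comes from repeats and regions of extreme base composition.

Could the shallower libraries give smaller assemblies that only seem to lack genes? To explain your ranges, they would have to lose megabases of sequence and hundreds of genes. Even at 10-fold k-mer coverage, random sampling leaves well under 1% of positions uncovered, and the automatic cutoff scales with each library. The shallowest assemblies will probably be more fragmented, with some genes split between contigs, but depth is unlikely to account for a 5 Mb spread or a five-point difference in gene recovery. Your mapped reads also provide a direct view of the coverage supporting each assembly.

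You could therefore conclude that these isolates have similarly sized genomes and a largely conserved gene set, with a modest variable component. Each shares about 15,800 to 16,650 of the reference genes, leaving roughly 500 to 1,400 absent or too divergent to be recognised as orthologs. The assemblies lie within about 6% of the reference size, and their differences can reflect both accessory DNA and repeat content.

Those percentages describe each isolate against the reference. The core shared by all 35 is the intersection of their gene lists, and it will fall below 92% if different isolates lack different genes. Genes absent from the reference are outside this count. A presence and absence matrix will give you the core size and show whether the variable genes group by lineage or host.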